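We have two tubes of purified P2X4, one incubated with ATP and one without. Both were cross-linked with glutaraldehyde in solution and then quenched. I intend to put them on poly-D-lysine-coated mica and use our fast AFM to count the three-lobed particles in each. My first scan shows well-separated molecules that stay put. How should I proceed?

Deposit both samples on poly-D-lysine as planned, and image them with identical settings. That coating is a concern when a receptor must respond to ATP while attached, because it may hinder the change. Your receptors met ATP and were fixed before touching the mica, so firm attachment simply helps you get sharp still images. Scan several fields per tube, define a three-lobed particle in advance and score all intact particles blind, without imposing symmetry. Report the fraction for each fixed sample, bearing in mind that separated lobes do not prove a dilated pore.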